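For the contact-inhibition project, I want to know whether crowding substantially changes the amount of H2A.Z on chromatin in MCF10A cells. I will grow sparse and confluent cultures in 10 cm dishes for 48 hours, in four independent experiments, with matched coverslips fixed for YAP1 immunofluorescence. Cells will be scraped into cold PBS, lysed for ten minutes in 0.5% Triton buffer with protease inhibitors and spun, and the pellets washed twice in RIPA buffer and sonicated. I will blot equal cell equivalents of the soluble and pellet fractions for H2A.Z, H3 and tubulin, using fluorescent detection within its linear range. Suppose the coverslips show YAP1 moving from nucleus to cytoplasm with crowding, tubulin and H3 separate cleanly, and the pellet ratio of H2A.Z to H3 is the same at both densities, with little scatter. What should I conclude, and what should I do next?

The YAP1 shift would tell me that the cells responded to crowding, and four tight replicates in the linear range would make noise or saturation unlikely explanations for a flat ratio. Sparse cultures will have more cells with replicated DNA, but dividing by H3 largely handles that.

The washes could hide a difference if they stripped off the protein I am measuring, so how is that protein held on chromatin? H2A.Z is a core histone, built into nucleosomes with DNA wrapped around them. Extracting such histones normally takes acid, high salt or strongly denaturing conditions, so it should largely survive two ordinary RIPA washes. H3 staying in the pellet fits that expectation. An indirectly bound regulator such as YAP1 might wash out (labs' results on this are mixed), but I assess YAP1 only on fixed coverslips, which never go through this extraction.

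I will conclude that 48 hours of crowding, enough to move YAP1 out of the nucleus, does not substantially change bulk chromatin H2A.Z relative to H3. Next I will report the confluent-to-sparse ratio from the four experiments with its confidence interval, so that readers can see how large a change is excluded. Redistribution between individual genes remains untested, but the question I asked is answered and I can move on with the project.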